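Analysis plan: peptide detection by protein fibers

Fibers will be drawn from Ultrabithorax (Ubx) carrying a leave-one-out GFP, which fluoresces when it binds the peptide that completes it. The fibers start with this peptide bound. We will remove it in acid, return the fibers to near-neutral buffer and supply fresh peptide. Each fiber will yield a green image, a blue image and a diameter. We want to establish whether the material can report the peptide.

The primary variable will be NaCl concentration during both stripping and refolding. Low salt would seem to favor peptide expulsion, but on neutralization the negative residues around the vacated pocket appear to stick to positive Ubx and block rebinding. A negative result in low salt will therefore not count against the sensor.

1. We will test 0.5–1.5 M NaCl in 0.25 M steps, stripping in 100 mM glycine-HCl, pH 2.0, and washing three times in 100 mM sodium phosphate, pH 8.0.
2. Each group will be split for overnight incubation with or without 120 µM peptide.
3. Green intensity will be normalized to diameter and blue dityrosine fluorescence, then to untreated fibers.
4. We will select the concentration with the highest ratio of signal with peptide to signal without it.

We expect 1.0–1.25 M to work, 0.5 M to leave both groups dark, and 1.5 M to leave high background. Because the mechanism is inferred and the range rests on one construct, our own ratios will decide. Reuse will require separate testing.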